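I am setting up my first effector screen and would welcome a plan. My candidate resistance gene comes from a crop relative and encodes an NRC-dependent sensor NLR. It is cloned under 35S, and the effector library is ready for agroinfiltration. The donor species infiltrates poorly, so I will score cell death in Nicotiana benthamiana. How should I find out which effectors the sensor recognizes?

Settle the helper pairing before you screen. Some foreign sensors activate N. benthamiana's NRCs with no effector present, making the whole library look positive. Reduced expression may not help, and the gene may still be a real resistance gene.

1. Infiltrate the sensor alone into wild-type and nrc2/3/4 plants. If it is quiet and functional in wild type, screen there. If only wild type dies, continue in the knockout.
2. Clone the donor's NRCs under 35S and test each with and without the sensor, beginning with NRC2 if your sensor uses it. Keep one that causes no death in either test yet supports a known compatible pair. Some donor helpers may fail.
3. Put sensor, chosen helper and one effector in every test spot. Begin at an OD600 of 0.2 and score after three days.
4. Include sensor plus helper as the negative control and the known pair plus helper as the positive.
5. Retest hits with an unrelated sensor and the same helper, expecting healthy tissue.

This approach rests on very few sensors, so let your pilot decide.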